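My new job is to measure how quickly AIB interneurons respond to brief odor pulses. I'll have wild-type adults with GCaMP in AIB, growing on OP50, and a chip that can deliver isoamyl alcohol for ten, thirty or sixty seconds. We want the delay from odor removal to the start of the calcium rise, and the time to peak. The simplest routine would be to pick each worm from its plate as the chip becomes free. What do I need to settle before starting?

I can't time a rise unless there is one, and AIB gets much of its input about this odor from AWC. In adults straight from food, AWC shows no evident rise when a one-minute pulse ends. After a period without food, it responds. Whether that reflects nutrition or exposure to bacterial smells, a plate without bacteria takes care of both, so my preparation would be the same.

I shouldn't assume that AIB follows AWC here, or that ten seconds behaves like sixty. Even the AWC result depends somewhat on which lab you ask. Still, picking as I go could leave me with missing responses, or small ones whose onset I can't place. I need to see what happens on our rig.

First, I'll measure the switching delay with dye, so that time zero is when odor actually leaves the nose.

Second, I'll let adults crawl free of bacteria, move them to unseeded plates and sample several waits. I can only guess at the right length, so I'll range from about half an hour to a couple of hours and look for repeatable responses.

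Third, I'll image about ten worms at the most promising wait and ten directly from OP50, alternating them within one session. I'll cover all three pulse lengths with our own indicator. If the deprived worms respond better, that wait goes into the protocol. If both groups are flat, I'll record AWC in deprived animals to see whether the sensory response is there.

Fourth, I'll log when each worm leaves food, enters the chip and receives each pulse. Chip time counts toward the total, so I'll stagger the transfers and balance the order of pulse lengths.

Finally, I'll apply one onset criterion throughout, calculate delay and time to peak only for clear rises, and report the fraction responding alongside them.

I'll pour unseeded plates today and give my first microscope booking to the feeding comparison.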